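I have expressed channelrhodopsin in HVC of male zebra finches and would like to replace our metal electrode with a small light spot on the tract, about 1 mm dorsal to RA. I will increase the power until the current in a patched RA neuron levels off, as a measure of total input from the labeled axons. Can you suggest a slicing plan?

The natural choice is a plain sagittal cut, because both nuclei have similar lateral coordinates. Yet the fibers can stray from that plane, and spikes triggered at your distant spot need continuous axons to reach RA. Slice obliquely by setting each hemisphere on an incline of about 26°, dorsal side down. The angle is only a lightly supported starting point. In pilot birds, check that it raises the maximal evoked current over a flat cut while single-fiber currents stay similar. Do this check electrically, so that uneven opsin expression cannot decide the outcome.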